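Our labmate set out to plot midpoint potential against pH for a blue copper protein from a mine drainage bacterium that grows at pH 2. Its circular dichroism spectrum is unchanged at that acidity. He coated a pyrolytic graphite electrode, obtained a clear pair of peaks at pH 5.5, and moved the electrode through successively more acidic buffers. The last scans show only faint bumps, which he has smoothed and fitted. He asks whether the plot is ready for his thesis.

Most people would first put the electrode back at pH 5.5 and carry on, trusting an acidophile's protein to recover. The wave may be gone for good, however. Solution stability does not guarantee stability on graphite, which probably can deform a protein while still holding it. He should drop the fitted bumps and retire any unrecovered film.

After securing the essential data at pH 5.5, he should descend in small steps with a new film for each, always finishing at 5.5. Recovery is the final baseline-subtracted peak area divided by the initial area. The usable range ends where recovery falls below that of a control swapped equally often at constant pH.

To locate the failure, he can check the dissolved protein's visible spectrum in acid, repeat the voltammetry under a dialysis membrane to prevent escape, and add salt to test for reversible electrostatic effects. Lasting loss with intact solution spectra points to the surface. Evidence for this behaviour is limited and some proteins are unaffected, so his own recoveries must decide where the plot stops.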